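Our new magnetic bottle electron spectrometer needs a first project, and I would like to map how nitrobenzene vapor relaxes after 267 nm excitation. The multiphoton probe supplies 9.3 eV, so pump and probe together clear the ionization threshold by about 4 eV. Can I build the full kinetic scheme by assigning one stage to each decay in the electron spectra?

That 4 eV margin does not guarantee that every stage registers. At these energies, photoelectron imaging detects nitrobenzene's singlets yet misses a step of several picoseconds visible in solution. One possible cause is a triplet that ionizes mainly to an inaccessible cation state. Your bottle relies on the same ionization process.

Record transient absorption over 340–750 nm, pumping at 267 nm, with about 10 mM nitrobenzene in an alkane and in an alcohol. Look for a blue decay paired with a red rise. Call no stage too fast to see until you have those spectra.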